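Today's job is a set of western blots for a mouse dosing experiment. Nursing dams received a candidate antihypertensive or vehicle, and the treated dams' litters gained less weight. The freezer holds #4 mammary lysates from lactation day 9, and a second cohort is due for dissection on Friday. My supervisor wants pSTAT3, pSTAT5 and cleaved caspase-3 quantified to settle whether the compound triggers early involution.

Suppose these blots come back normal. All I could write is "involution not detected in #4." Although the drug circulates everywhere, gland pairs can regress independently, and thoracic #3 could be collapsing behind a reassuring #4 lysate. How often that happens is unknown, so I need to look.

Friday's dissection therefore matters most. I will inspect all five pairs, log teat use and lost pups, and take #3 and #4 from each dam, however small, plus anything abnormal and its matching control. One side gets frozen in separate tubes, after I trim muscle from #3 and remove the lymph node from #4. Pooling would dilute a local signal. The other side gets fixed for alveolar and nuclear counts.

I will blot both positions for all three markers and β-casein, normalizing each phosphoprotein to its total protein. Then I will compare drug with vehicle at each position, counting each dam once. Raised pSTAT3 and cleaved caspase-3 with reduced pSTAT5 and lost alveoli at either site means involution, which I must then read against the suckling log.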